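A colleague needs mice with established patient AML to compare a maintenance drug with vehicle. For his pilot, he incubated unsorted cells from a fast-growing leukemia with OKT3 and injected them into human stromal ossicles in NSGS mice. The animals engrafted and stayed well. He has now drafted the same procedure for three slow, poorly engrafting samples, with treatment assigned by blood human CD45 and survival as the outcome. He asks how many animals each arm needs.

A quick calculation from this pilot could size a drug trial around mice that have graft-versus-host disease and little leukemia. Their CD45 signal would include T cells, and their survival would say little about the drug.

OKT3 alone can fail when unsorted cells are placed directly into an ossicle or bone. Vigorous AML appears to suppress or outcompete the surviving T cells, so his pilot offers little reassurance for slow samples. He should switch to intravenous delivery, which populates ossicles about as well even without irradiation, and run a new pilot.

1. Grow the ossicles for 4–8 weeks.
2. Treat leukocytes from the slow samples with 1 µg OKT3 per million cells for 15–30 minutes. Do not wash them.
3. Give 0.4–1.0 million cells per mouse intravenously, including some mice without ossicles to assess niche dependence.
4. Monitor weight and condition regularly. Stain blood about monthly for human CD45, CD3, CD33, CD34 and CD14.
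5. Count at least 1% human CD45-positive cells bearing CD33, CD34 or CD14 as engraftment. Count at least 1% bearing CD3 as T-cell expansion, and watch those animals more closely.
6. Collect tissues at about 30 weeks or at humane endpoints. Measure each ossicle separately from marrow, because blood can miss weak grafts.
7. Verify patient mutations in sorted blasts, and compare variant allele frequencies across the input and replicate mice.

He can then calculate group sizes from the engraftment rate and the variation in leukemia burden between mice, allowing for samples that never take. If he needs local injection, he should first deplete T cells physically or purify blasts.

The evidence for this advice is slim, and experience elsewhere is mixed. He should confirm from the new pilot's CD3 readings that it holds in his colony.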